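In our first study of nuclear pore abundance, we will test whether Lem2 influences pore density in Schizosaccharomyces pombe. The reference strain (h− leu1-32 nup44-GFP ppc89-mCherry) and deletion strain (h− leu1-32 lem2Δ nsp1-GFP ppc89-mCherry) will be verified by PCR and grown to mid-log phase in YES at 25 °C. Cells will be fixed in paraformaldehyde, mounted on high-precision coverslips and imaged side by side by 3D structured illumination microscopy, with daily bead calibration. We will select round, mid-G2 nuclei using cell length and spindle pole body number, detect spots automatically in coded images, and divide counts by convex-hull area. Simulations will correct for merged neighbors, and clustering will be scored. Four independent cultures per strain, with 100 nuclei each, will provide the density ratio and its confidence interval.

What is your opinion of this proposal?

What we count in these images is a GFP spot bright and distinct enough to pass a detection threshold. That depends on pore number, but also on spacing and on how much tagged protein each pore carries.

Spacing matters because structured illumination cannot resolve close neighbours, and losing Lem2 could cluster pores. The simulations and clustering scores address that reasonably. Lem2 loss can also distort the envelope, which would make a convex hull misjudge its area, but choosing round nuclei limits the error, provided our conclusion applies to those nuclei. Staging limits cell-cycle differences, and side-by-side imaging with bead calibration covers optical drift.

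Now let's write the genotypes next to each other. The reference carries Nup44-GFP, while the deletion carries Nsp1-GFP, so the label changes along with Lem2. Both proteins belong to the central channel, which makes them seem interchangeable, but Nsp1 also sits in a complex on the cytoplasmic side, and the two need not give equal brightness or background. A brighter label can lift more pores above threshold and alter how neighbours merge. Either fusion could also slightly disturb pore assembly. If Lem2 had no effect whatever, we could still obtain a density ratio different from one, reproduced tightly across all four cultures. A real effect could equally be cancelled. PCR, beads and merging simulations cannot separate these explanations, and in a first study we have no baseline showing that the two markers give equal counts.

As written, the proposal runs a serious risk of attributing a marker difference to Lem2. I am sure the comparison is confounded, although I cannot say how large the bias would be. I would make one change before imaging: build the deletion in the nup44-GFP ppc89-mCherry reference background, so that both strains carry the same tagged allele. The rest can then proceed as proposed.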